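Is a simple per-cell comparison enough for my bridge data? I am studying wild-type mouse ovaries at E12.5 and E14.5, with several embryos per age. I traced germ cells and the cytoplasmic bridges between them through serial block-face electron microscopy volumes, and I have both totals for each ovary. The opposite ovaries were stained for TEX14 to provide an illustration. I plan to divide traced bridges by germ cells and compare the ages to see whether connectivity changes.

Yes, that comparison is appropriate.

Comparing these ages goes wrong when a bridge must carry TEX14 to be counted. The protein builds up after bridges form, marking roughly half at E12.5 and most by E14.5, so maturation can pass for increasing connectivity. People counting by immunofluorescence therefore need to identify bridges with RacGAP and assess TEX14 afterward.

Your totals come from electron microscopy. You recognized each bridge as a channel between two cells, and that channel is visible whether or not TEX14 has arrived. The antibody contributes nothing to your numbers, so you need neither an extra stain nor a correction factor. Go ahead as planned.

1. Apply one structural definition at both ages, such as a membrane-bounded neck with a dense lining that joins two germ cells.
2. Follow each candidate through neighboring slices to confirm both ends, and record it once. Treat the midbodies of cells still dividing consistently at both ages.
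3. Use the same boundary rule in every volume. For example, count bridges by their midpoints and cells by their nuclear centers within an interior box, using the surrounding margin to identify partners.
4. For each ovary, divide the bridge total, B, by the germ-cell total, N. B/N is bridge abundance, and 2B/N is the mean number of connections per cell because every bridge has two ends.
5. Plot one value per embryo and estimate the difference between ages with a confidence interval. Account for litter if embryos share a mother.

If the ratio differs convincingly, you can read that as a change in bridges per germ cell in the sampled tissue. If the interval is wide, say that the comparison is inconclusive. The fluorescence pictures can go beside the graph, captioned as TEX14 staining.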